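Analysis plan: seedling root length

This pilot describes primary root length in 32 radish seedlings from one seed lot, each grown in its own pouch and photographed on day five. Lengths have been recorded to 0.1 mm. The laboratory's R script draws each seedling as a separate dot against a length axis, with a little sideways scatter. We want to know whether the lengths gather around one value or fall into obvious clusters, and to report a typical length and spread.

Inspect the dot plot directly and base the description on it. Apparent single peaks need extra scrutiny when they come from a smoothed density, such as a default `vioplot`, which can merge neighbouring groups. Our script displays all 32 lengths at their measured positions, so no smoothing stands between the reader and the data. Jittered points are also the appropriate display for fewer than 50 observations. The usual analysis will go ahead as follows.

1. Confirm that the figure contains 32 visible dots. Keep the scatter strictly sideways so that lengths are not displaced, and use open symbols if dots overlap.

2. Look along the length axis for a continuous cloud, a long tail, or well separated clusters that each contain several seedlings. Small gaps occur readily by chance in a sample of this size and will not be interpreted as groups.

3. Check isolated values against the photographs. Correct tracing or transcription errors, record each correction, and retain all valid measurements.

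4. If the dots form one cloud, report the median, interquartile range and full range. Add the mean and standard deviation if the cloud is roughly symmetric.

5. If they form distinct clusters, give the count, median and range of each, and label the split as exploratory. Consult the growth records for differences in pouch position or watering that could be followed up.

6. Publish the dot plot with the summary, stating the sample size and plotting function.

7. Match the conclusion to the size of the pilot. For one cloud, write "no obvious clustering was seen among 32 seedlings". This does not establish that the lot is a single population, because overlapping groups or a rare type could go unnoticed with so few plants.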